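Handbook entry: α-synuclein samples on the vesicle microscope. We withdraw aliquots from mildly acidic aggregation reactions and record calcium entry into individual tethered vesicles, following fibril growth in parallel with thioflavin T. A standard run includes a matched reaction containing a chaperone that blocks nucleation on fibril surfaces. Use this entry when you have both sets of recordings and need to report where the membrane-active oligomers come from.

1. Compare activity loss with the chaperone's kinetic effect. Excess loss suggests neutralisation, which can silence primary oligomers while secondary products persist.
2. Time large and small influx events separately, because rising well before fibril mass suggests primary formation.
3. Add about 2% seeds, because bypassing primary nucleation favours secondary products.
4. Try an unrelated secondary-nucleation inhibitor, which should spare primary products.
5. Add chaperone to preformed aggregates, because suppression there reveals action after formation.
6. Report origins as unresolved unless these tests agree, especially since this reasoning rests on Aβ42.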